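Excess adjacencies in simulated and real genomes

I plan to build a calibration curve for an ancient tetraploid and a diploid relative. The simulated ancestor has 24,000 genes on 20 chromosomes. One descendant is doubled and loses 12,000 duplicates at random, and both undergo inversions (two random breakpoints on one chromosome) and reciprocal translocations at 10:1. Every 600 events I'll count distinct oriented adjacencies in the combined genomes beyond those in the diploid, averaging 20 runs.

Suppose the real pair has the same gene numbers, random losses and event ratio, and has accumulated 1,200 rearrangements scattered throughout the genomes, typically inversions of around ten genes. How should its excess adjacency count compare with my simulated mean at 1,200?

Two random breakpoints on a chromosome of about 1,200 genes give inversions averaging roughly 400 genes, far longer than the real ones. Could that distort the calibration? It would have to change how many adjacencies each event creates. An inversion breaks two adjacencies and forms two, whatever its length, while all the oriented adjacencies inside it are preserved.

Length could matter indirectly if breakpoints were reused at different rates, or if inversions were so tiny that gene loss erased them. Here, about 2,400 breakpoints are scattered among tens of thousands of adjacencies, so reuse is similarly low in both cases. A ten-gene inversion will also almost never vanish when only a quarter of the tetraploid's gene copies are lost. The adjacencies generated by those 12,000 random losses contribute equally to the real and simulated totals.

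The real pair's excess adjacency count should therefore be about the same as your simulated mean at 1,200 events, within ordinary run-to-run variation.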